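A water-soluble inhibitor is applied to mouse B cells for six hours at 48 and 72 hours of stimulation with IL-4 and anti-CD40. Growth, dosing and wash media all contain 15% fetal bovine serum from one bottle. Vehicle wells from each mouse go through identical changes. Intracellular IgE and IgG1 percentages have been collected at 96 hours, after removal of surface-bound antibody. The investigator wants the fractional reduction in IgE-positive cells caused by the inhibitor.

Let B be the IgE-positive percentage in undisturbed culture, h the factor by which the dosing procedure changes it, and d the fraction remaining under the drug. Vehicle wells give V = Bh, and treated wells give T = Bhd.

When dosing is done without serum, h includes the loss of serum glucocorticoids, which support IgE switching while hardly affecting IgG1. Since a drug may act on that same support, d could then differ from its value in complete medium. One would add about 100 ng/mL corticosterone or dexamethasone to both arms during the pulses.

Here, however, every medium contains the same 15% serum. The glucocorticoid supply is never interrupted, so there is nothing to replace, and extra steroid could lift IgE above its normal baseline.

The ordinary calculation therefore holds. Shared handling cancels, giving d = T/V, and the fractional reduction is 1 − T/V. Compute it for each mouse and report the mean with its uncertainty across mice. Treat IgG1 the same way to assess selectivity, and check viability as usual.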